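An instrument that mistakes a group for an individual reports too few things, each too big.

Purified gene delivery particles can cluster in ordinary buffer, so light scattering makes them look several times their true size. This is probably because purification removes serum proteins that would keep them apart.

Fluorescent silica nanoparticles likewise clump on cells in serum-free medium, defeating attempts to count them under a microscope. Serum prevents the large clumps, probably by coating the particles. In both cases, the simpler liquid gives the more misleading picture.

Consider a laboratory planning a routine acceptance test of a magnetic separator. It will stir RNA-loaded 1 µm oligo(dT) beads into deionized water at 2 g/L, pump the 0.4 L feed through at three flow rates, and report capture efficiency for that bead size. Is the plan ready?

This plan also trusts a clean liquid to keep particles separate. If beads gather as the silica does, the magnet gets larger, easier targets, and the separator earns too good a rating.

Which liquid prevents this has to be learned for each material. These beads reach roughly 3–6 µm within minutes in stirred water, yet remain near 1.1 µm in binding buffer containing 0.5 M LiCl and 1% of the detergent SDS, contrary to what salt alone would suggest. Test in that buffer, sonicate for one minute at about 50 kW/m³ before each run, and size the feed every five minutes.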